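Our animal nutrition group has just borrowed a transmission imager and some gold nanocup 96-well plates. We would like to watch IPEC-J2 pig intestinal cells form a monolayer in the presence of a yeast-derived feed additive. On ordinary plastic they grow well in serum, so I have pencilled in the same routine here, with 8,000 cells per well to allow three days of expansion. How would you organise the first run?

Make the first run a test of surface and density. Growth on plastic says little about contact with gold, and only closely apposed cell material produces this signal. Relying on serum with 8,000 cells risks faint, patchy readings.

My first choice is a thin cationic layer of polyethyleneimine (PEI) with 20,000 cells per well. That advice rests on Caco-2, and results from other groups are mixed, so check it against bare and collagen IV wells, varying both PEI dose and cell number.

To coat, leave 50 µL of sterile 100 µg/mL solution in each well, including cell-free controls, at 37°C for two hours. Wash twice with sterile water, as leftover PEI harms cells. Warm medium containing the additive goes in next for the baseline, followed by replacement with 100 µL of cell suspension in identical medium.

Collect images every quarter hour for 72 hours. Pick the colour channel using sucrose standards and subtract the average cell-free intensity.

Keep some collagen wells in the additive comparison, since PEI might mask attachment effects. Remember also that full coverage does not demonstrate tight junctions.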